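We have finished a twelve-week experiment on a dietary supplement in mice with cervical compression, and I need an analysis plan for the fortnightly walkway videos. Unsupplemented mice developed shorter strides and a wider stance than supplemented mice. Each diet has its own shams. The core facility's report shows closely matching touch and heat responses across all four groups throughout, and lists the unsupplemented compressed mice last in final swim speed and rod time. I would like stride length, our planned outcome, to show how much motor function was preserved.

You can use stride length as planned. Gait becomes misleading when an intervention changes pain, because the more sensitive animals may guard their paws and look impaired despite greater motor capacity. Your groups responded alike to touch and heat throughout, and the performance results point the same way as the walkway. An ordinary gait analysis is appropriate.

1. Code the videos so that the scorer cannot identify diet or surgery.

2. Apply one acceptance rule to every crossing. Keep continuous, straight runs with several complete step cycles, and remove those with stopping, turning or rearing. Record any mouse that could not cross, since silently dropping it would flatter its group.

3. Verify the distance calibration and paw labels. Measure stride length between successive placements of the same paw, and stance width as the sideways distance between left and right paws. Keep forelimbs and hindlimbs separate.

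4. Average the accepted runs to obtain one value per mouse per visit. Your sample size is the number of mice.

5. Fit a mixed model containing diet, surgery, time and their interactions, with a random effect for mouse. Include cage as well if the diet was supplied by cage.

6. Estimate the benefit at week twelve. For each diet, subtract the compressed group's mean stride from its sham mean. Then subtract the supplemented deficit from the unsupplemented deficit, and give that difference with a confidence interval.

7. Inspect body size and walking speed, since both affect stride. If they differ, show an adjusted analysis beside the main one, remembering that slowing can be part of the impairment.

8. Plot the individual trajectories and group means, with stance width as a secondary outcome.

If the interval supports a smaller deficit with supplementation, report preserved motor function. Include the facility's findings so that readers can see why that interpretation is reasonable.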